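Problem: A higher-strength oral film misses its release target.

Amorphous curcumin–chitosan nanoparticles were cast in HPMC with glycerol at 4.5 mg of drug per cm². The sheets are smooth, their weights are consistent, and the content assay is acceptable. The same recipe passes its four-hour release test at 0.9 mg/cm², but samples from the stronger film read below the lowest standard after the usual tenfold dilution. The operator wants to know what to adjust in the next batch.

Recast the high loading in a matrix that disintegrates faster. Hydroxypropyl starch is the first candidate and may release most of its payload within four hours. Pregelatinized starch is an alternative, although it may level off near two-thirds.

The low readings may well be real. A heavily loaded HPMC film can release less than half the mass that a lightly loaded one does. The likely reason is that nanoparticles dissolve inside a long-lived gel faster than drug can get out, causing internal precipitation despite HPMC's reputation for inhibiting crystallization. Good content and weight results do not exclude this.

Confirm the diagnosis and the repair together.

1. Run the starch film, the failing film and the 0.9 mg/cm² control in one session.

2. Drop the tenfold dilution and add lower standards. Estimate concentration as measured payload × area × fraction released ÷ medium volume, using a few percent for the failing film.

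3. Compare total dose per volume with measured solubility. If the medium could saturate, repeat with more of it.

4. Plot each complete curve in percent and in mg/cm². An early plateau, or less mass than the control, points toward precipitation. Assay the spent film and look for crystals by X-ray diffraction.

5. Time complete disintegration in simulated saliva. Roughly nine hours is a warning and roughly six is more promising, but there is no established cutoff.

6. Check content uniformity and crystallinity after storage, since both can be weak points of heavily loaded hydroxypropyl starch.

Leave small recipe changes until last. Substituting propylene glycol for glycerol is unlikely to restore release. Polyvinyl alcohol or alginate can improve a low-strength film yet fail at high strength, while lowering entrapment by about a quarter. Thickness alone is also an unlikely explanation.

This guidance has a narrow in vitro basis, and the mechanism is unconfirmed. Cast intermediate strengths to find your own recipe's limit.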